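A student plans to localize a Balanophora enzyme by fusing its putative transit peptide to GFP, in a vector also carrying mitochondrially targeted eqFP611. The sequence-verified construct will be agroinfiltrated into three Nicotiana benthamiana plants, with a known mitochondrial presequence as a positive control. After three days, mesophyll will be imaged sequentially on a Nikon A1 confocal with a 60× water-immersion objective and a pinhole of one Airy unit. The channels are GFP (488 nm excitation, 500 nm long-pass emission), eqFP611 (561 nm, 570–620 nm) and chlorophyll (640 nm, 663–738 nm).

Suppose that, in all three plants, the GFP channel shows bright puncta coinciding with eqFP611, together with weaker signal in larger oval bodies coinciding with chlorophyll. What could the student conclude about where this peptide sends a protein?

Let's trace what reaches the GFP detector. We illuminate at 488 nm and collect everything above 500 nm. Chloroplast pigments absorb that blue light well, and chlorophyll emits around 680 nm, inside our collection range. Sequential scanning cannot help, because the GFP laser itself excites the chlorophyll, and the pinhole cannot reject light from chloroplasts in focus. Mesophyll contains so much chlorophyll that we would expect those ovals with no GFP present at all.

Now we should ask the same question of the puncta. Although eqFP611 is best excited near 560 nm, it absorbs somewhat at 488 nm, and its emission also passes our filter. Since the marker is on the same vector, this could produce perfect apparent colocalization in every transformed cell. Excitation is much less efficient there, so bright puncta favour real mitochondrial GFP, but brightness also depends on expression and detector gain. Our positive control cannot settle this, since it should show puncta either way.

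We can therefore say that mitochondrial targeting is likely but needs confirming, and that these images provide no evidence of dual targeting. The ovals are most likely chlorophyll autofluorescence, although weak plastid import could be hidden beneath it. We should reimage with a band-pass of about 500–550 nm, alongside leaves expressing only the eqFP611 marker and the mitochondrial positive control at identical settings. Green puncta above the marker-only background would establish that the peptide directs GFP to mitochondria in Nicotiana. We would claim plastid targeting only if the chloroplast signal also clearly exceeded both controls.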